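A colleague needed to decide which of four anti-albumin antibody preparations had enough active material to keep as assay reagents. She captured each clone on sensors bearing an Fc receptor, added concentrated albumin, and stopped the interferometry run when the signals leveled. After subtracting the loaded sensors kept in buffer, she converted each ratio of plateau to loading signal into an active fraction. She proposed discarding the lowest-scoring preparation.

On review, that decision should wait. Binding antigen can hasten an antibody's exit from an Fc receptor, which buffer controls never register. A fully active clone could therefore level off low because complexes are leaving.

Evidence on Fc receptors is sparse, so she should test each clone directly. She should record well past the plateau in concentrated albumin, where five to ten minutes may suffice, alongside buffer, unrelated-protein and unrelated-antibody controls. An albumin-specific raw decline outpacing buffer indicates shedding. Before discarding anything, she should compare the clones' curves using covalent attachment.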